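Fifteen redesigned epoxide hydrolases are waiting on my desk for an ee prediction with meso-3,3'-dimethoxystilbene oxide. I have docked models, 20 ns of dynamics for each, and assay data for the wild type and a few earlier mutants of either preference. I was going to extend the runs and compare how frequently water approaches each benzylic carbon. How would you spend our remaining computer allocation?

Spend it on density functional calculations of the two ring-opening transition states. For a diaryl epoxide, approach frequencies can do worse than assuming that every mutant behaves like the wild type. The likely reason is that selectivity arises closer to bond formation than simulated water can get.

Begin with your assayed enzymes, since the alternative is not broadly proven either. Trim each to 300–350 atoms around the substrate and water, retaining catalytic and pocket residues, with mechanistic protonation, hydrogen caps and selected edge atoms locked.

Use B3LYP-D3(BJ)/6-31G(d,p) for geometries, frequencies, zero-point energies and SMD solvation at a dielectric constant of 4. Treat the reactant and both transition states, trying different methoxy orientations. Final energies are 6-311+G(2d,2p) single points plus the two corrections. Convert the unwanted-minus-wanted gap with ee ≈ tanh(gap/2RT).

If the known preferences come out correctly, proceed to the fifteen. Regard gaps below roughly 5 kJ/mol as undecided, or use a wider margin if your controls require it. Check each winner's barrier above the reactant too, because a selective enzyme may be slow.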